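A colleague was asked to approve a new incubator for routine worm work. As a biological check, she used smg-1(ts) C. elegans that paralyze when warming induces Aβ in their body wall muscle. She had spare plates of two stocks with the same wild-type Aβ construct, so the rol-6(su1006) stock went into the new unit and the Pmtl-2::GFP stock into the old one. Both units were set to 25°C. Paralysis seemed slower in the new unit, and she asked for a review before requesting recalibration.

The request should wait, because this pattern is expected even with identical incubators. Roller strains paralyze later than strains carrying the same inducible construct with intestinal GFP, however much their awkward movement suggests otherwise. The essential repair is to divide one strain between the two units, which matches the marker automatically.

1. Choose an Aβ-expressing stock and synchronize it at 16°C. If both stocks are used, put both in each incubator. A Roller without Aβ cannot serve as the timing reference.
2. Pilot each stock by moving third-stage larvae to 25°C and scoring every two hours, starting 12 to 18 hours later. Begin near 12 hours for the GFP stock, since a Roller timetable may miss its onset.
3. Score three populations, totaling over 100 worms, for each stock in each unit. Handle the plates alike and perform at least three runs.
4. Plot the fraction not paralyzed against time and read T50, the time when half are paralyzed. For each stock and run, calculate T50(new unit) − T50(old unit).
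5. If both stocks are included, also calculate T50(Roller) − T50(GFP) within one unit. Expect a positive value, but do not adopt it as a correction for other strains.
6. Collect worms about 24 hours after upshift for an Aβ immunoblot. Add monomer and oligomer signals across each lane and normalize to loading. This shows whether slower paralysis comes with lower expression.
7. Check that any incubator effect points the same way in both stocks, and verify the temperatures with a calibrated logger.

The Roller delay is known from only a few integrated strains in one laboratory. It might reflect muscle use, how paralysis is recognized, copy number or integration site, so step 5 is a worthwhile local check. It should not be assumed for other markers, constitutive or neuronal Aβ, or thrashing assays.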